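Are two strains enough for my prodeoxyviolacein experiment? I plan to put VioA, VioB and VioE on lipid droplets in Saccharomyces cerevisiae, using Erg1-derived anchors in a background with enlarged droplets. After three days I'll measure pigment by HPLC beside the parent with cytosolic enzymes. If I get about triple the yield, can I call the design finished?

You could be declaring victory with less than half the pigment that one anchor would give. A triple fusion can comfortably beat the parent while losing to the best single fusion, probably because the enzymes compete for droplet surface.

Begin by anchoring only VioE, since the last enzyme usually has the most hydrophobic substrate, then try the others individually. Some labs find no penalty in other pathways, so grow the parent, best single and triple together in triplicate, matching promoters and gene copies. Keep the single fusion unless the triple beats it.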